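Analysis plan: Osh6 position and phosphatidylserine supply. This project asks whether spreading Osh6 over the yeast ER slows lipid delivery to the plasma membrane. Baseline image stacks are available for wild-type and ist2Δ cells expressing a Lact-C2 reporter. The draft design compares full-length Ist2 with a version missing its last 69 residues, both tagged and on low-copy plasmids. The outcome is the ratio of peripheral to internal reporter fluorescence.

The shortened protein will serve only as a comparator. Ist2 lacking this end is prone to mislocalization and apparent aggregation, which another plasma membrane anchor reverses. Its linker seems to require attachment at each end, so a lower ratio could reflect nonfunctional protein.

1. The primary constructs will carry Ist2 residues 704–761 on a well-behaved ER resident. Because such grafts are untested, we will pilot two carriers with ER-side spacers of 23 and 40 residues.

2. Full-length Ist2 and a prenylated truncation will be tethered controls. All constructs will be examined in ist2Δ cells.

3. Grafts must overlap an ER marker, including the nuclear ring. Recurrent weak signal or stray puncta will trigger redesign.

4. Grafts must recruit more Osh6 than matched binding-site mutants.

5. Only qualifying grafts will enter the ratio comparison, supported by ist2Δ psd1Δ growth tests without ethanolamine.

Reports across laboratories are mixed, and aggregation has been inferred only from images. We will therefore check the truncation in several independent transformants before interpreting any outcome.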